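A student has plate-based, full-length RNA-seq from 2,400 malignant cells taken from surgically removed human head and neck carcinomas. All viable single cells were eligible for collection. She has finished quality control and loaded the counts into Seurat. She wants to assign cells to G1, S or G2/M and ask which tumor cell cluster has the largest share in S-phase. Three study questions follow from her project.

**1. When would default phase labels deserve distrust?**

They deserve it when cells differ greatly from the human tumors that supplied the markers. In purified S-phase mouse embryonic stem cells, for example, both scores can be negative in most cells, producing false G1 calls. Staging such a sample calls for DNA measurements or markers validated in that cell type.

**2. Does that concern apply to her sample?**

It does not. She has human tumor cells collected without selection for phase, so her material matches the setting for which the lists were developed. Many cells in a solid tumor are resting or in G1, and a large G1 class would be biologically reasonable. She has no need to sequence DNA or derive new markers.

**3. What should she do?**

She should normalize the cells together and run CellCycleScoring with the default lists. Cells with two negative scores receive G1, which includes G0, and the rest take the phase with the higher score. She can then calculate each cluster's fraction of S calls and compare clusters within each patient.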